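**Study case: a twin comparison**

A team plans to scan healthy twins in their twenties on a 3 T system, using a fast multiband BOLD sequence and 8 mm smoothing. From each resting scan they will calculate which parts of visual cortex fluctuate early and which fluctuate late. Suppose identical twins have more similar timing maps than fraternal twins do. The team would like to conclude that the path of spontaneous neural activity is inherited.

**1. How do these timing maps arise?**

Each voxel reports neural activity through a vascular response lasting seconds, and the timing of that response varies by region. Moving blood can add delays as well. In healthy young adults, stimulating the whole visual cortex together produces a lag pattern similar to that at rest, so much of a map can arise with no traveling trigger. Faster sampling measures these vascular delays along with everything else. Whether response timing or transport matters more at rest is unsettled, but either would undermine a purely neural reading. Global signal regression is no assurance, since lags inside networks modestly follow global-signal lags.

**2. What should the team measure?**

Results differ from lab to lab, so they should compare rest with simultaneous stimulation in the twins themselves.

First, they detrend the resting series, filter it to 0.01–0.1 Hz and upsample it to 0.18 s. Second, they cross-correlate every voxel with the mean gray matter signal across ±5.8 s and record the lag of peaks exceeding r = 0.3. Third, each twin views a wide-field checkerboard reversing at 6 Hz for ten cycles, each with 6 s of stimulation and 24 s without. Fourth, they identify activated cortex, using familywise p < 0.001 and clusters larger than 10 voxels, and map task lags relative to its mean time course. Finally, they center both maps within that region, correlate them and compare the lags in seconds. Size matters because correlation alone would miss resting lags that are several times larger.

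**3. What should they expect, and conclude?**

They should expect similar maps, correlating at around 0.6. It would take a different pattern or much larger resting lags to point toward transport or neural timing. With a match in both pattern and size, they should report inherited similarity in BOLD timing, plausibly from the vascular response, and withdraw the claim about neural paths.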